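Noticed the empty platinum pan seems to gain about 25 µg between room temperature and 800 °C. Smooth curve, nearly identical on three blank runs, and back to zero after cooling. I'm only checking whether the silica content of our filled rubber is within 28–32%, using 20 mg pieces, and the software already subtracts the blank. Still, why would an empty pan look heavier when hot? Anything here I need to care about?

Nothing is wrong, and you can carry on as you are. The apparent gain is mainly buoyancy. The surrounding gas pushes up slightly on the pan and its support, and at 800 °C that gas has only a little over a quarter of its room temperature density. The upward push weakens, so the balance reads heavier. Convection and drag from the purge gas contribute too. A smooth, repeatable curve that returns to zero on cooling is just what those effects produce.

Even uncorrected, 25 µg on a 20 mg piece is only 0.125 percentage points, against an acceptance window four points wide. Blank subtraction removes nearly all of it, and differences between pieces of rubber will probably be larger than what remains. Just record a new blank if you change the pan type, heating rate, gas or flow, and include any switch from nitrogen to air at the same point as in the sample run.

What could affect your verdict is that the final residue is total ash. Zinc oxide often contributes one to three percentage points, and any other mineral filler adds to it, so subtract those using the recipe or compare with a known good compound. Precipitated silica also loses some water on heating, so it leaves slightly less residue than the mass originally added. Check whether your 28 to 32% specification means ash or silica as compounded.

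Make sure the mass has levelled off in air before reading it, so that any carbon has burned away. For a result within about half a point of either limit, run two more pieces from different spots and use the mean.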